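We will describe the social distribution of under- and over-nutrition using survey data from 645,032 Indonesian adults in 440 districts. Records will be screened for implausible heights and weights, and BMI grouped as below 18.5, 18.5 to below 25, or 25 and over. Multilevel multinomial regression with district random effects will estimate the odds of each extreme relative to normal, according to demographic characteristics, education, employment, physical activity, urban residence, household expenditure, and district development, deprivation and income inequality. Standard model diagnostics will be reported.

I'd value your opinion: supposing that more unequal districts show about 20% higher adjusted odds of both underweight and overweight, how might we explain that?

The obvious reading is that unequal districts have a wider spread of nutritional status, with more people at both ends. Poorer residents may face food insecurity, infection and heavy labour, while others have plentiful energy-dense food and sedentary work. Since the association survives adjustment for household expenditure, district conditions such as uneven public services or segregated food environments may also contribute.

Could grouping BMI into three categories produce this pattern? Categories lose detail, but with 645,032 adults the loss of precision matters little, and the same conventional thresholds apply in every district. A simple upward or downward shift in BMI would generally raise one extreme and lower the other. Higher odds of both point to greater spread, which a model of mean BMI could miss entirely.

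The straightforward reading therefore holds: income inequality is associated with a modestly greater double burden of malnutrition. Unequal access to food, services and living conditions is a reasonable explanation, to be offered as a hypothesis from these cross-sectional data.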